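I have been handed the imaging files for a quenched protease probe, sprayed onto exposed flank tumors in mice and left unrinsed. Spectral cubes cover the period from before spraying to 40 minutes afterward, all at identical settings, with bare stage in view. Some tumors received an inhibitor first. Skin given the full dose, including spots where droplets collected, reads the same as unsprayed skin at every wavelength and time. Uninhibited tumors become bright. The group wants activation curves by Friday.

My first decision is what belongs in the spectral library. With probe left on tissue, I have to consider the molecules that have not reacted. Quenching is often incomplete, and the remaining glow can have a different spectrum from activated dye. A single dye component would then count most of that glow as activation, and I would need a separate intact reference from freshly treated skin.

Here, though, dosed skin matches unsprayed skin, even under droplets. Intact probe contributes no detectable light at this dose and these settings. A reference extracted from that skin would be noise, and fitting it could only make the weights less stable. One dye spectrum with baseline subtraction is right, so I will proceed as usual.

1. I will take each animal's autofluorescence from its cube recorded before spraying, and the stage spectrum from the same cube.
2. I will take the dye reference from uninhibited tumor at maximal signal and subtract that site's autofluorescence. Sampling on tissue includes binding and optical effects that a tube may miss.
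3. I will hold this library fixed and fit every cube with nonnegative weights, using I(λ,t) = a(t)·Dye(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
4. I will sum the dye weight over each treated region and subtract its value before spraying.
5. I will divide by treated area, and also by applied volume if that varied, then plot the result against time.
6. I will process the inhibitor group identically. A much smaller rise there would support attributing the signal to the enzyme.

Before sending the curves, I will look over the fit residuals for any consistent unexplained shape. If the group later changes the probe, dose or exposure, I will check dosed skin again. For these files, three components are enough.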